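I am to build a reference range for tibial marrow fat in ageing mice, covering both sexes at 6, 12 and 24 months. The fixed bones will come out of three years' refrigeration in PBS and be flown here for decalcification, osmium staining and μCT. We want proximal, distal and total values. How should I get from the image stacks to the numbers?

Whatever I choose will count only what is inside each specimen on scanning day, long after collection. That equals the original amount only if the wall has held. A vessel that has leaked gives a perfectly believable low number, with nothing in the number to show why.

My wall is the cortex. In tibiae kept for years and then flown, it can rupture along the proximal shaft and let marrow out. The evidence is thin, and doesn't establish whether storage or flying is responsible. Such bones would drag my proximal and total ranges down, and ordinary mice would later look fatty by comparison. Dividing by marrow volume won't rescue them, since the emptied space stays in the denominator. Nor can I accept a bone because its distal end stains well, as distal fat shows no detectable change.

So inspection comes before segmentation. With age and sex hidden, I'll scroll through every stack at a contrast that shows the decalcified cortex, and score splits with missing or escaping marrow. Then I'll apply one threshold, divide the regions at the tibia-fibula junction, and compare ruptured with intact bones in each region, matched for age and sex. Only intact bones will enter the proximal and total ranges.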